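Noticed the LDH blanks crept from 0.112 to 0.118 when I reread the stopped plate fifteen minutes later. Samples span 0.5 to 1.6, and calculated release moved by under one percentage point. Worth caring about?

No, that's not worth caring about. A drift of 0.006 is tiny against samples of 0.5 to 1.6, and a change of under one percentage point won't alter your conclusions. Slight creep after stopping is normal, and blank subtraction removes whatever is shared across the wells.

Keep the first read with its own blanks, and read future plates at a consistent time after adding stop solution.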